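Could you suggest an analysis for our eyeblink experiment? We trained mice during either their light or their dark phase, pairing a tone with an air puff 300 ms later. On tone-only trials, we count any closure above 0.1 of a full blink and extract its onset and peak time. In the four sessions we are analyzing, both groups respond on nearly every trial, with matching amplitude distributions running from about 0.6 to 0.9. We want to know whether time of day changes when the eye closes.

You can compare the latencies directly, using all your detected responses.

That comparison becomes misleading when one group learns poorly. Small, randomly timed lid movements also clear a 0.1 threshold, and they make up more of the weaker group's detections, distorting both onset and peak time. Each trial's amplitude then belongs in the main model. Your groups, however, respond equally often and equally strongly, with closures far above the threshold, so neither carries an excess of small movements.

Keep the tone-only trials with a stable baseline, and make sure the search extends past 300 ms so that late peaks are captured. Then fit this model once for onset and once for peak time:

`latency ~ phase + factor(session) + (1|mouse) + (1|mouse:session)`

Report each phase difference with its confidence interval, alongside response frequency and amplitude. To assess consistency, divide each mouse's latency standard deviation by its mean and compare those values between phases. Any clear difference can be read as a difference in timing.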